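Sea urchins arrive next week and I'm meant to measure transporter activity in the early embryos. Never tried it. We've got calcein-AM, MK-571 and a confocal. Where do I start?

Start with a simple accumulation assay: transporters expel calcein-AM before it becomes fluorescent, so inhibited embryos get brighter.

Spawn the adults by injecting about 1 mL of 0.5 M KCl. Collect eggs in filtered seawater and keep sperm undiluted on ice. Wash the eggs, fertilise with freshly diluted sperm and use batches with over 90% fertilisation. Keep them at their normal temperature, around 15°C for purple urchins, including during imaging.

Activity rises after fertilisation, so begin at about 45 minutes. Give sparse suspensions vehicle or 1, 5 and 10 µM MK-571 for ten minutes, then add 250 nM calcein-AM for 60 to 90 minutes in the dark. Match DMSO throughout, ideally at 0.1%, and include undyed embryos. If you can, borrow PSC833 or cyclosporin A as a positive control at about 5 µM, since P-glycoprotein also exports the dye.

Image equatorial sections with 488 nm excitation, using coverslip spacers. Set the gain on the brightest group and leave it fixed. Measure background-subtracted cytoplasmic intensity in 15 to 20 normally cleaving embryos per condition, staggering dye additions to equalise timing. Repeat with at least three females.

Have seawater and detergent-free dishes ready before delivery, because urchins sometimes spawn on arrival.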